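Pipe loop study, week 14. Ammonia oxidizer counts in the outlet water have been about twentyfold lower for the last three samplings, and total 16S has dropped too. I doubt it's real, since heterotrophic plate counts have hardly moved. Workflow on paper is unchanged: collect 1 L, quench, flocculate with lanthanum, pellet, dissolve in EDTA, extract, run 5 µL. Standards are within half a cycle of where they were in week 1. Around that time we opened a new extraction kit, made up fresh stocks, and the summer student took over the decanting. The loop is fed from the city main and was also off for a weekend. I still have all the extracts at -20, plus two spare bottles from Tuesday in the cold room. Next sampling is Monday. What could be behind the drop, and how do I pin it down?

My bet is floc lost during decanting, since both targets fell while plate counts held. Next come the fresh stocks (weak lanthanum, or EDTA leaving floc undissolved), then the kit. Changed mains chemistry could also be responsible, as lanthanum can capture very few cells from tap water, probably when alkalinity is too low.

First, rerun old and recent extracts neat and 1:10. A shift well below 3.3 cycles means inhibition, which standards won't reveal.

Then mix Tuesday's bottles and split five ways: student's usual method, careful siphoning, siphoning with remade stocks, siphoning with 20 mM sodium bicarbonate (1.68 g/L) added before the lanthanum, and 0.2 µm filtration. Whichever change restores signal identifies the fix. If bicarbonate or only filtration does, ask the utility whether the source or alkalinity changed. If all stay low, try another kit lot, then check chlorine residual and nitrite, since plate counts can miss a real decline.

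On Monday, spike cells before flocculation and filter a backup liter.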